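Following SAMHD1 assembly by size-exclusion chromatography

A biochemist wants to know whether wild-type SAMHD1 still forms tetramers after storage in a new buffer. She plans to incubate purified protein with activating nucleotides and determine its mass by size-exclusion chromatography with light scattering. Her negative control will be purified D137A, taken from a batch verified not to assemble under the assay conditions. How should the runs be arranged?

Rejecting this control because of its reputation in cells would discard a sound comparison. That concern arises when D137A is overexpressed in cycling, SAMHD1-knockdown 293T cells, where it produces dNTP levels between those of empty vector and wild type. Laboratories have obtained differing results there, so cell work calls for a local dATP check and for D207N as the hydrolase null.

Here the proteins are purified, the readout is assembly, and the control batch is known not to assemble. No cellular pool enters the argument. Nor would D207N be a suitable replacement, since loss of catalysis does not imply loss of tetramerization.

Run stored wild type, fresh wild type and D137A at equal protein concentrations, each with and without activating nucleotides. For the activated runs, include the nucleotides in the running buffer to limit dissociation on the column. Identify tetramer by a mass about four times that of the monomer, and compare its share in stored and fresh protein. The biochemist should go ahead with D137A as her negative control.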